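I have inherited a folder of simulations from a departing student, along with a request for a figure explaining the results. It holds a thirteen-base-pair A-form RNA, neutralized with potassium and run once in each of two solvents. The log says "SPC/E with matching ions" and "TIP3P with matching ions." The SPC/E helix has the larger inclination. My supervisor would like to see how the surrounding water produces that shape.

My first thought is to map groove hydration, but "matching ions" means that two things changed. The potassium made for SPC/E generally sticks more to phosphates and the major groove. I can have equal numbers of ions in the boxes and unequal numbers on the RNA, and a water map would not separate those causes.

So I need two more systems, each water with the other's ions. I'll keep the boxes and ion totals alike, since dilution alone changes contact counts. I'll also need repeats to learn my noise.

For each system, I'll average inclination over the inner nine pairs and count cations inside the first distance minimum, around 3.5 Å. Then I'll take the SPC/E-ion inclination minus the TIP3P-ion inclination within each water. Averaging those gives the ion effect, and whatever remains of the original gap belongs to water. If the two differences disagree beyond noise, I'll report an interaction.

I expect ions to dominate, but the evidence behind that expectation is thin. Until my runs finish, the caption will say only "likely."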